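A fungal chemist naturally assumes that the most productive medium is best for learning which compounds need the regulator LaeA. But on rich agar, mutants lacking LaeA still make compounds that require it on leaner agar, possibly through another route. In general, a convenient condition can hide a real dependence, however often you repeat the test.

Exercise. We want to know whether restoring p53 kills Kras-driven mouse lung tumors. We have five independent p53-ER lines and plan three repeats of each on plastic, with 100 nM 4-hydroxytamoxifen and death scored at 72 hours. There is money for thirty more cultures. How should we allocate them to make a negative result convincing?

Solution. Every replicate shares one simplified environment, and replication cannot recover an effect that the environment suppresses. Plastic may act as the rich agar does, giving a precise but misleading "arrest only".

The mold cannot tell us which alternative to choose. It is a particular, unexplained property of these lines that p53 can arrest them on plastic but also kill them in Matrigel, as in tumors. Results vary among laboratories, so use the money to check. Grow thirty Matrigel cultures: five lines, drug and vehicle, three repeats. Allow 48 hours for colonies before treating, and use duplicate wells for dead fraction and cleaved caspase-3. Treat 3D as the primary result, and report the monolayers separately.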